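One might think ethanol-preserved milk unfit for host DNA depletion, because the enzyme that clears away the animal's DNA should also reach the DNA of damaged bacteria. Yet enough bacterial DNA can remain for sensitive sequencing, for reasons unknown. A damaging treatment need not push a signal below detection.

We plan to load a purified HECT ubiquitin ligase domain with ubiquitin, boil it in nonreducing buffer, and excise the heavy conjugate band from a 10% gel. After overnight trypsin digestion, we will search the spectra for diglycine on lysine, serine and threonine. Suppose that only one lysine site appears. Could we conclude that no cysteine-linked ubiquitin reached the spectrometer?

This search leaves out a signal, as though preparation were certain to remove it. Such assumptions tend to fail for abundant material, because even a small surviving share may be measurable. Boiling and digestion correspond to the ethanol, and the modified cysteine peptide to the bacterial DNA. The conclusion would therefore be unsound: the catalytic intermediate could be sitting among the unassigned spectra.

On an abundant E2 enzyme, thioester-linked diglycine can withstand boiling, electrophoresis and in-gel digestion well enough for routine identification, as can the serine ester. The evidence covers only one enzyme, so survival on a HECT domain is a suspicion to check.

Add cysteine to the search for +114.0429 Da, keeping thiol reductants and iodoacetamide out of the preparation. Process a charged E2 and its active-site serine mutant alongside, and require fragments that locate the site, with no match in uncharged controls. If these standards work but the ligase's cysteine shows nothing, loss to heat or alkali remains possible. Denature in SDS at room temperature, especially if material is scarce, and consider Arg-C Ultra with Lys-C for 3 hours at pH 5 and 37 °C. Its diglycine recovery is untested, so try it on the standards first.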